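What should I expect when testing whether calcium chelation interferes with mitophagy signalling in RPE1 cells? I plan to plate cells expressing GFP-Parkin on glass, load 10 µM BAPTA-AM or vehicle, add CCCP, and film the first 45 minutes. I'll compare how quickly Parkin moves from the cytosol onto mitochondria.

Best answer: A lone inhibitor can mislead when its effects spill into another process feeding your measurement. Streptomycin, for instance, blocks photosystem repair in leaves but also, apparently indirectly, delays pigment recovery. Similarly, 10 µM BAPTA-AM can stall general autophagy, making a failure to clear mitochondria look like a mitophagy-specific need for calcium.

That confusion requires a readout that depends on degradation. Parkin arrives before mitochondria are engulfed or digested, so stalled disposal won't masquerade as failed recruitment in your movies.

Recruitment proceeds normally at 5 µM in these cells, so my guess is little change at 10 µM too. Go ahead, compare the times to half-maximal recruitment, and report the result as a finding about that step.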